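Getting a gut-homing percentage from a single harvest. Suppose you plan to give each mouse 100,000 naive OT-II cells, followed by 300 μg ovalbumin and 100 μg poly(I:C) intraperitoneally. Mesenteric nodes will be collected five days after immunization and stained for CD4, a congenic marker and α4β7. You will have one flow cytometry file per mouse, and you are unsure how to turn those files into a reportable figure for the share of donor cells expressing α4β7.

Most people would first gate the donor cells, take the α4β7+ percentage in each mouse and average across mice. That is the correct solution here.

The same calculation needs more support on day 3 of this immunization. At that point, transfers of 50,000–200,000 OT-II cells give a higher α4β7+ fraction in mesenteric nodes than a transfer of 5,000, so part of the percentage reflects the cell dose. An early harvest therefore calls for an identically immunized 5,000-cell group, collected the same day, with the difference reported.

Your harvest falls on day 5, when the fractions are similar across these doses. Cutting the transfer to 5,000 would just leave you fewer cells to analyze.

Gate live, single CD4 cells carrying the donor marker. For each mouse, divide the α4β7+ donor count by the total donor count and multiply by 100. Keep the 100,000-cell transfer, and report the group mean with its confidence interval, the transfer size and the harvest day.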